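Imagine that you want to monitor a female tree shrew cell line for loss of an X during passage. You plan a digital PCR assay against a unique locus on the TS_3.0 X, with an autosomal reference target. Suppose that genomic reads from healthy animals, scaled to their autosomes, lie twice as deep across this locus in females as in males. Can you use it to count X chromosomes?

Think about when an X label can let you down. An assembly can list no Y and still contain long male-only stretches under other names. This very assembly has one on its X, about a megabase and a half long, and the likely explanation is misassembled Y. An assay specific to that stretch would find nothing in a perfectly normal female. So if you had only a coordinate, or an average over the whole chromosome, I would send you off to compare local DNA depth between the sexes.

But look at what you already hold. The depth is from DNA, it is normalised, and it was measured across the very locus you mean to amplify. Females have twice as much as males, just as two X chromosomes against one predicts. The locus is also unique, so the assay has a single target to count. Label and evidence agree, and there is no Y candidate to follow up.

Treat the locus as X-specific. Validate the assay in the ordinary way, multiply the target-to-reference ratio by two to get X copies per diploid genome, and start following your passages.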